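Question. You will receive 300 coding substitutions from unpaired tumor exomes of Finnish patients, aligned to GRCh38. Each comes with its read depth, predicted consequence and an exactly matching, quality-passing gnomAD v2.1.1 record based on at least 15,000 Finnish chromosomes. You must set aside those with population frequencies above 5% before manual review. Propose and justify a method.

Model answer. Ancestry mismatch is the standard concern, but patients and reference are both Finnish. Sorting by lookup in an older resource raises another possibility, because items it never recorded can be misfiled as rare. In tumor-only exomes this lets common inherited alleles masquerade as recurrent mutations, and normally calls for combining current databases.

That error depends on missing entries, and all 300 variants have sound ones. These are the circumstances in which the argument from sample size holds: with 15,000 chromosomes, the standard error at 5% is under 0.2 percentage points. An ordinary frequency filter is therefore adequate. Use the supplied Finnish frequencies, set aside variants above 5%, and send the rest for review.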